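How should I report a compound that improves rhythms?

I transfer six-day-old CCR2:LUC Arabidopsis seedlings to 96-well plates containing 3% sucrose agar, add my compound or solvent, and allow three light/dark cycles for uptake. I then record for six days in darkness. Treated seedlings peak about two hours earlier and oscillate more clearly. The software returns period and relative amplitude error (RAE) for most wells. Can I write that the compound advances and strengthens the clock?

Best answer: Data like these can arise when the controls deteriorate before recording begins. Each extra light/dark cycle in the wells can make subsequent rhythms more damped, scatter their periods and delay phase by about an hour. After three cycles, be prepared for roughly a quarter of seedlings to give no fit. Your compound may partly be preventing that decline, which your present comparison cannot distinguish from a direct improvement.

1. Most importantly, minimize time in the wells. Finish entrainment on the growth plates, transfer at about six days old late in the light period, and record from that dusk.

2. Give all compared groups the same stay. For different recording days, stagger sowing and transfer so that no loaded plate waits.

3. If uptake needs time, first run solvent controls with zero, one, two and three cycles, all the same age at recording. Choose the shortest workable stay, and load enough extra seedlings to cover the failures you see.

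4. Fit an identical window of at least three cycles by FFT nonlinear least squares. Take phase from the second circadian peak and precision from the standard deviation of period.

5. Report the percentage of failed fits. Alongside the fitted mean RAE, give (sum of fitted RAEs + number of failures) / total seedlings. Higher values mean weaker rhythms. Averaging only the wells that returned a number hides your weakest seedlings.

6. Plot these measures against days in the wells, and inspect the traces for damping. If controls worsen while treated seedlings hold steady, report that protection may explain part of the effect.

Adding salicylic acid is no shortcut, because although it can limit the decline, it can also shorten period. The cause of the decline is unknown, age may contribute, and the evidence comes from one laboratory and mainly one reporter. Repeat the pilot before assuming it applies in constant light, without sucrose or in larger vessels.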